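Calcofluor white stains fungal walls but cannot enter airway cells, so dim spores are often scored as engulfed. However, spores lying outside the cells can also be dim, probably because arrested germination leaves less wall to stain. Thresholds taken from spores grown alone then inflate uptake.

Tetramers, probes for particular T cell receptors, can likewise perform well in blood yet miss impaired cells in tumors, probably because those cells have sparse or weak receptors. Both assays trust a signal established in vigorous cells to hold in subdued ones.

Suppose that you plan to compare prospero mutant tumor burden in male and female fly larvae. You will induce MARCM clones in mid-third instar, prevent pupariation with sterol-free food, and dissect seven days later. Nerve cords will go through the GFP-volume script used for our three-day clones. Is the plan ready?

The script carries a standard from young clones into old ones, much as the spore threshold is carried into coculture. It will underestimate burden, and any sex difference in fading would resemble a difference in growth. Under these conditions, mutant neuroblasts become quiescent-like, and many lose GFP while retaining Miranda. Amend the plan as follows.

1. Induce sparsely, and add a three-day sample.
2. Stain for Miranda, GFP, DNA and phospho-histone H3.
3. Count all cells in contiguous clusters of extra Miranda-positive cells, without a GFP mask.
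4. Exclude normal neuroblasts by position, using controls matched for age and diet.
5. Report total counts and GFP-positive fractions for each sex and time.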